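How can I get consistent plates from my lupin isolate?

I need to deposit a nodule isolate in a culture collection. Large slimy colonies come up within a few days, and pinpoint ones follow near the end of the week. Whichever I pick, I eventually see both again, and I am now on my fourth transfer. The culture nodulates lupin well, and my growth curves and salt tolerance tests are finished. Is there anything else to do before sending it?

Most people would streak a few more times, reisolate from a nodule, and declare the strain dimorphic if both forms remained. That reasoning assumes that an isolated colony starts from one cell. Two organisms can stay attached, probably in clumps, through any number of those transfers. The plant is no guarantee either, because a non-nodulating companion can share a nodule with the symbiont.

Handle your culture as a possible pair. The second step below matters most.

1. Grow three or more cultures independently and compare their BOX-PCR fingerprints. Large differences strengthen the suspicion, but a lone inconsistent band is weak evidence.
2. Put a single colony into buffer containing sodium deoxycholate and vortex on the highest setting for a full five minutes. Find the concentration by running a dilute series beside a tube with no detergent. Both forms must survive, or you could mistake the death of one for separation.
3. Spread serial dilutions and keep the plates for a week at minimum. Fast growers show in about two days, while bradyrhizobia take five or more. Take several large and several pinpoint colonies.
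4. Verify that each resulting line holds its appearance and fingerprint on subculture.
5. Test the lines individually on lupin, leaving some plants uninoculated. A pure nodulator should come back as its own type alone. Save the non-nodulators too.
6. Identify everything by 16S sequencing plus housekeeping genes or MALDI-TOF. Use the fingerprints to distinguish partners within a species, and check any surprising nodulator for nodC and nifH.

If you obtain stable, genetically different lines, deposit them separately as co-isolated strains and redo the growth and salt tests. Genetically matching forms, especially ones that recur after thorough dispersal, suggest dimorphism.

The evidence behind this treatment is thin, and deoxycholate has not been shown to beat vortexing alone. Your detergent-free tube will show whether it helps here.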